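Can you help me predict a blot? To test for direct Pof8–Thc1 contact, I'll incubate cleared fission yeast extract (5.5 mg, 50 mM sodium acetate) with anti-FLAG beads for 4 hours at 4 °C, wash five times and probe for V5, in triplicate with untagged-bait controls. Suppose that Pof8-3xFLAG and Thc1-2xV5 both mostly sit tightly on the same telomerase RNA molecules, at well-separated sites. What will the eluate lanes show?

You should see a clear Thc1-2xV5 band in the Pof8-3xFLAG eluates in all three replicates, with little or none in the untagged controls. The obvious reading would be that Pof8 and Thc1 touch each other.

However, the beads recover everything that stays attached to Pof8, including telomerase RNA and the other proteins bound to it. In your scenario, most Thc1 sits tightly on the same RNA molecules as Pof8, so it will come down even if the two proteins never meet. Nothing in the protocol deliberately breaks that bridge. The low-salt buffer favours protein–RNA binding, and five washes will not remove a tightly bound partner. Nucleases in the extract may cut some RNA over four hours, but at 4 °C you cannot count on them to sever most of a folded, protein-coated molecule. The untagged control only shows that Thc1 recovery depends on the bait, which is true for both direct and RNA-bridged association.

To separate these possibilities, split the extract and treat one half with RNase A or with Benzonase and magnesium, carrying the other half through a mock treatment. Confirm by RT-qPCR that the RNA between the binding sites has been destroyed, and probe for FLAG to check that equal amounts of Pof8 were recovered. If the RNA is the only link, the V5 band will largely disappear while the FLAG band remains. If it survives, that supports a protein-mediated association, although another protein could still be the bridge. Binding between purified, RNA-free Pof8 and Thc1 would be the test of direct contact.

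As designed, the blot will give a reproducible, bait-dependent V5 band whether or not the proteins touch. It will show that they belong to the same complex, but it cannot establish direct contact.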